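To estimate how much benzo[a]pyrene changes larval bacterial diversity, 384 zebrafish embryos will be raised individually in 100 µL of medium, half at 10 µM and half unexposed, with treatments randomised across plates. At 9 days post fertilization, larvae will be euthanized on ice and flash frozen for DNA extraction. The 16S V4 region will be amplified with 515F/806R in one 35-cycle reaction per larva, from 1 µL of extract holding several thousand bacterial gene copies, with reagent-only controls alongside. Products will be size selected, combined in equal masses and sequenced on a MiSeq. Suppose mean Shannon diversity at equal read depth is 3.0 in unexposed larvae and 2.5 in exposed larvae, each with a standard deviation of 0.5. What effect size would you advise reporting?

Let's start with the arithmetic. We have a difference of 0.5 Shannon units and a standard deviation of 0.5, so the standardised difference is 1. With 192 larvae per group, the standard error of the difference is about 0.05.

Could one PCR per larva distort that? Random amplification error matters most when only a few templates start the reaction. We have several thousand, so a taxon at 1% begins with tens of copies, and the abundant taxa that dominate Shannon diversity begin with hundreds. Sampling noise should move the index by roughly a few hundredths, far below the spread of 0.5, which already includes it. Pooling three reactions would gain little and would not remove systematic primer bias.

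We might also worry about reagent DNA after 35 cycles. To create this gap, contaminants would need to supply a substantial share of reads and differ between groups. Against thousands of real copies that is unlikely, and the reagent controls let us check it.

We should report that exposure to nominal 10 µM benzo[a]pyrene lowered mean Shannon diversity by 0.5 units, from 3.0 to 2.5, with a 95% confidence interval of about 0.4 to 0.6 if nearly all larvae yield data. Alongside that, we can give Cohen's d of −1.0, with an interval of roughly −1.2 to −0.8. If the index uses natural logarithms, this corresponds to a fall from about 20 to 12 effective taxa, or 39%.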